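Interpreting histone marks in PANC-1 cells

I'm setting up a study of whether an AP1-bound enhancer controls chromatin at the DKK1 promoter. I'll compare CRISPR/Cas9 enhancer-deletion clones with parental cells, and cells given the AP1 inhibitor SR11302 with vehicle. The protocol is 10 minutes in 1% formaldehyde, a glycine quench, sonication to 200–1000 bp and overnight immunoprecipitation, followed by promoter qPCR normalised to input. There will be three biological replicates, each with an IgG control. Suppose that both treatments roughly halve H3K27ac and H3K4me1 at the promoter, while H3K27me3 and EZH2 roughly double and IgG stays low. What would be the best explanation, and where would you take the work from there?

I see two activity-associated marks falling while a repressive mark and its enzyme rise. Could that simply reflect chromatin recovery or nucleosome density, given normalisation to input? Either would tend to move the histone signals together. Opposite twofold changes, with rising EZH2 and low IgG, argue for a real change in chromatin state.

I also wonder whether the treatments shift active promoters generally. AP1 inhibition affects many genes, and clones can differ from their parental population. But to explain this result, a brief drug treatment and an unrelated editing and cloning procedure would each have to produce the same four changes at similar magnitudes. That is possible, but much less likely than their shared connection to the enhancer. A couple of unrelated active promoters, measured in the existing ChIP material, would document the specificity.

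My best explanation is that the AP1-bound enhancer maintains an active DKK1 promoter and opposes Polycomb repression. Losing the enhancer or AP1 activity reduces acetylation and allows PRC2 to accumulate and deposit H3K27me3. The data don't establish the order, since PRC2 could be arriving after transcription falls.

I would next measure nascent and mature DKK1 RNA, add promoter H3K4me3, and test enhancer–promoter contact by 3C. Mutating just the AP1 motif would test that site's role, while giving SR11302 to the deletion clones should have little further effect if it acts through this enhancer. Finally, an inhibitor time course and EZH2 inhibition would show whether Polycomb drives the repression or follows it.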